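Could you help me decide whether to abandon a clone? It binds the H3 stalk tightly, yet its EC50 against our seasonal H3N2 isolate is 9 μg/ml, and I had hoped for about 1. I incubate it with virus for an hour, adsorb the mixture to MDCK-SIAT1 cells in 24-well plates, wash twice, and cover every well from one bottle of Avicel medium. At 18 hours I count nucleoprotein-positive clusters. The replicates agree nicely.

Repeat the assay with antibody in the overlay before you judge this clone. Your washes remove it just before the hours in which infected cells grow into clusters. Stalk antibodies can do most of their work during that spread, and missing it can inflate an EC50 about tenfold.

Set up three arms, at least in triplicate, with 30 to 60 foci per untreated well. Supply antibody throughout in the first, only in the 0.5% Avicel in the second, and on your present schedule in the third. Use eight threefold dilutions centered near 1 μg/ml final concentration, extending the third arm to about 100 μg/ml.

Decide now that a focus means at least five infected cells. Fit percent inhibition, 100 × (1 − treated/untreated counts), against log concentration, and divide each EC50 by the first arm's.

A large ratio for your present schedule means the clone needs to be there during replication. If the second arm's ratio is one within replicate scatter, you can also stop preincubating. That shortcut has little evidence across antibodies, so let your own plates decide.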